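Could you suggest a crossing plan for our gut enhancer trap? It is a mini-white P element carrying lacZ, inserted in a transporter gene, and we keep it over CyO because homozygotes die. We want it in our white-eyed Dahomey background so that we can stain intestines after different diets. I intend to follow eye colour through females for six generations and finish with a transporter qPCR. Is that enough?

Give every eye shade that appears its own vial, comparing flies of equal age and sex. After they breed, test the parents by PCR from the P element into the transporter gene. Keep positives, cross until one shade remains, and retest. Your chromosome could carry two separately lethal insertions, and your trap could be the fainter one, so favouring vivid eyes risks losing it. How often this happens is unknown. Your qPCR would be ambiguous, because correct carriers may fall just a quarter below normal and incorrect ones can rise above it.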